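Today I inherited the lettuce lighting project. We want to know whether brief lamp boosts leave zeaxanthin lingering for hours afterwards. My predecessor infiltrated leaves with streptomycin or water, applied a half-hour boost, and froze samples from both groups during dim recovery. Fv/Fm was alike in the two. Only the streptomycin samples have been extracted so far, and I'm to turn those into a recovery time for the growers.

Those extracts could exaggerate the wait. Streptomycin can slow zeaxanthin epoxidation without changing Fv/Fm, perhaps through blocked photosystem II repair, so the enzyme's nuclear gene gives me no reassurance. I'll extract the water samples too and plot 100 × (Z + 0.5A)/(V + A + Z) for each group, using zeaxanthin, antheraxanthin and violaxanthin. A slower drop from the same peak would implicate the drug. The evidence is thin and may not extend to lettuce, which this comparison will check. The growers' figure must come from the water curve.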